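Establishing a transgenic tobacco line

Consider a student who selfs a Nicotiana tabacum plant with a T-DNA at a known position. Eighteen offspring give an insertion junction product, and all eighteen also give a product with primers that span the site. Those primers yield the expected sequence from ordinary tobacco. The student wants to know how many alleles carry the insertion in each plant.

About six of these carriers should be homozygous, and they may be hidden. Tobacco has two subgenomes. An intact target wins the competition for primers, but when insertions block both alleles, a homeolog can supply an identical-looking band.

The student must therefore sequence the spanning product from the carriers themselves and compare it with both subgenomes. Homeolog sequence indicates a probable homozygote, which should lose the band with more selective primers. Target sequence supports hemizygosity. If all eighteen match the target, the insertion itself is suspect, and another line is preferable.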